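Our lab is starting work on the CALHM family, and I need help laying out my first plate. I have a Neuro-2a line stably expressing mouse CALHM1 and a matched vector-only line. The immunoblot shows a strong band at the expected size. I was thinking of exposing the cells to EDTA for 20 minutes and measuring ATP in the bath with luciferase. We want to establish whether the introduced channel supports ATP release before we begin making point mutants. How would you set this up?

Go ahead with the EDTA exposure. The family member for which it gives false negatives is CALHM6, which can be plentiful on a blot yet release no detectable ATP, probably because it remains inside mammalian cells until recruited. For that protein, one stimulates macrophages with poly(I:C) and LPS for about three hours in normal medium containing 1 mM ARL 67156. Your line expresses CALHM1, which opens at the surface when extracellular calcium falls, so the short assay suits it.

1. Seed both lines at the same density the day before. Use coated wells, because chelation loosens attachment, and allow replicate wells for each condition.
2. Prepare one buffered saline with normal calcium and magnesium, and another without them that contains 5 mM EDTA. Match their pH and osmolarity, and warm both to 37°C.
3. Rinse the cells gently with normal saline, since rough pipetting can itself release ATP.
4. Give each line each solution in separate wells, using equal volumes, and incubate for 20 minutes.
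5. Draw off the liquid without touching the cells. Spin it briefly to remove any that have detached, and keep the supernatant cold.
6. Assay it promptly with luciferase against ATP standards prepared in each saline. Make sure that the final reaction contains magnesium in excess of the EDTA, because the enzyme needs it.
7. Measure LDH in the same samples, as even slight lysis can resemble channel activity.
8. Subtract the normal-saline value from the EDTA value for each line. Then subtract the vector line's increase from the CALHM1 line's increase.

A positive difference that repeats on separate days, without a matching rise in LDH, supports CALHM1-dependent release. Once you have that, use the same layout for the mutants, and include your present line on every plate as the reference.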